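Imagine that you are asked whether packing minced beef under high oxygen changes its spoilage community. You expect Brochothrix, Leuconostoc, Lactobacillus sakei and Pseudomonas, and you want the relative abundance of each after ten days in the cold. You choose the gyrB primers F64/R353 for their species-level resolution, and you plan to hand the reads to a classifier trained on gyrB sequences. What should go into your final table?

Your reads come from whatever the primers can copy, and in Firmicutes that includes parE, a close relative of gyrB. Pseudomonas gives you only gyrB. L. sakei gives you about one third parE. Brochothrix and Leuconostoc give you mostly parE. So your classifier would leave the Pseudomonas count whole and shrink those last two severalfold.

The thing to remember is to assign against both genes before you discard a single read. Then ask, for each species, what parE / (gyrB + parE) comes to. If it's tiny for all of them, use gyrB. Otherwise add the two counts, don't halve them, and divide by all the reads of both genes in that pack.

Are you now nearer the truth? Perhaps, but Brochothrix and Leuconostoc can still come out well under. So run species-specific qPCR, multiply your pooled and your gyrB-only proportions by total bacterial load, and compare each species. Don't trust one that stays severalfold off. Unless pooling loses that comparison, the pooled numbers go in your beef table.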